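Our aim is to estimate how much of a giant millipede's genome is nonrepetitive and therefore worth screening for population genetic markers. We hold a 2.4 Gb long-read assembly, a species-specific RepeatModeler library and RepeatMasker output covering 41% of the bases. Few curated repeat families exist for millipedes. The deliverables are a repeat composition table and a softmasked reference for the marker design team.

RepeatMasker annotations arise from library matches and a search for short tandem units, so long satellite arrays can pass as nonrepetitive DNA. We will therefore hardmask interspersed repeats in a copy and run standalone Tandem Repeats Finder on it (`2 7 7 80 10 50 500 -d -h -l 10`). The merged union of both annotations will define the softmask, and its length over assembly length will give total repeats. The tandem gain cannot be predicted and will be listed separately. Because class shares depend on the pipeline, we will also run HiTE and report ranges.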